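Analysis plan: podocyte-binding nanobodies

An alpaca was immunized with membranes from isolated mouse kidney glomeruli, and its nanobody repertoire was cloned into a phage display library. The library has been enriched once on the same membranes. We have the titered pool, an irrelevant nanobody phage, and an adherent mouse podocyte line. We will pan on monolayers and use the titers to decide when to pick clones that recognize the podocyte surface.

Glomerular membranes can carry basement membrane, so matrix binders may outnumber surface binders in this pool. Podocytes also deposit matrix in culture, allowing both classes to outperform the irrelevant phage. Every round, including the first, will therefore begin with subtraction on podocyte-made matrix. Plastic or collagen would lack most of its antigens.

About a week ahead, we will grow podocytes to 90% confluence and culture them for another 4–6 days with 500 kDa dextran sulfate at a dose they tolerate. We will decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, without enzymes, rinse thoroughly, and confirm by staining that matrix remains.

Panning will take place at 4°C in PBS with 1% BSA.

1. Block a matrix plate and a normally cultured, confluent podocyte plate for 30 minutes.
2. Apply enough phage to the matrix for displaying particles to cover pool diversity at least tenfold, and rock for two hours.
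3. Combine the unbound phage with two washes, reserve a sample for titering, and transfer the rest immediately to the cells.
4. Rock for two hours and wash three times, adding washes if control phage titers are high.
5. Elute, titer, and amplify the cell-bound phage.
6. Elute the matrix plate in the same way for titering only.

For each plate, recovery will be output titer divided by the titer applied to that plate, both expressed as total phage. We will pick clones when cell recovery divided by matrix recovery is well above one and cell recovery clearly exceeds the control's.

Clones will be tested on both substrates, then as soluble nanobodies on live podocytes and kidney sections. Glomerular staining alone will not qualify a clone, since basement membrane binders also produce it. Evidence for this approach is limited and comes from yeast display, so we will check its benefit against an unsubtracted aliquot.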